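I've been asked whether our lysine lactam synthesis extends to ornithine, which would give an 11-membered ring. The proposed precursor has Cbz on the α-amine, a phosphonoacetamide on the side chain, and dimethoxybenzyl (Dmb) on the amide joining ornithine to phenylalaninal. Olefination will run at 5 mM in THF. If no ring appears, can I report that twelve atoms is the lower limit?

The group meant to bend this chain is a close neighbour of its electrophile. Anything bulky in such a position can screen the very site that the other end must reach, however well the chain folds.

Here Dmb is on the nitrogen attached to the aldehyde's α-carbon. That arrangement can stop even the 12-membered lysine ring from closing, probably through crowding. For ornithine it's only a suspicion, but I could easily blame ring size for a failure caused by the auxiliary.

With lysine, Dmb belongs on the ε-nitrogen, so I'll start with ornithine's δ-nitrogen. That means reductive amination with 2,4-dimethoxybenzaldehyde (1.3 equivalents) and NaBH₃CN, followed by phosphonoacetylation. I'll cyclize this on a small scale beside the proposed isomer and a precursor without Dmb, using mass spectrometry to tell monomer from dimer. If placement is the obstacle, the δ-substituted compound should close where its isomer leaves aldehyde behind. I'll report the smaller ring as inaccessible under these conditions only if all three fail.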